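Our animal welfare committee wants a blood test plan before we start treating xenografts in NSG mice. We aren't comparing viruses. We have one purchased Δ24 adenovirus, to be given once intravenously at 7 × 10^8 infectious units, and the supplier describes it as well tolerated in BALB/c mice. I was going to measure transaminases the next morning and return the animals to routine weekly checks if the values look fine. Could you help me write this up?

A reassuring result the next morning cannot justify relaxing observation. Build your submission around two blood tests, one near 12 hours and one at 48–72 hours, with close monitoring throughout.

The first detects an enzyme rise that accompanies the loss of Kupffer cells, liver macrophages probably killed by incoming capsids. The second detects injury associated with viral genes being expressed in the liver. With some Δ24 vectors, NSG mice can become ill enough to need euthanasia around day 2. Testing only then would also leave a gap, as the first rise may have subsided.

I would propose the following.

1. Agree on humane endpoints with your veterinarian, and arrange cover for the second and third days.
2. Obtain the lot's physical particle concentration, and state the dose in both particles and infectious units.
3. Begin with a small pilot in unexposed NSG mice, covering 6, 12, 24, 48 and 72 hours with vehicle controls. Stagger animals to respect blood volume limits.
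4. Stay at the cages 10–30 minutes after dosing, when lethargy, prostration or bluish extremities may briefly appear. Record condition and weight through 72 hours.
5. Retain an early and a late bleed in the main experiment. Measure ALT and AST for hepatocyte damage and LDH as a nonspecific marker of macrophage death, adding 12-hour liver flow cytometry if feasible.
6. Compare with vehicle at each time by one-way ANOVA and Dunnett's test, which reduces to a t-test with one treated group. Reduce monitoring only when both panels, weights and signs support it.

Tell the committee that the pilot is needed because laboratories report different late outcomes, and whether strain or viral backbone explains this is untested. Evidence for the 12-hour timing and for early-only injury is limited to BALB/c mice, so the supplier's assurance may not transfer.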